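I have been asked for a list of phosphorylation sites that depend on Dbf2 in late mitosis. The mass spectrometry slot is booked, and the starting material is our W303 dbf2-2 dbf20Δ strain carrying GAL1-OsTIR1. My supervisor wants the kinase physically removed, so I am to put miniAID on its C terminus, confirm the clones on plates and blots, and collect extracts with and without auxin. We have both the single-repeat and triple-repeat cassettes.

With Dbf20 gone, Dbf2-2 cannot carry a C-terminal miniAID and still keep the cell alive, even without auxin or galactose. One repeat is lethal just as three are, so the smaller cassette won't save me.

I need CDC14-TAB6-1 in the strain first. This dominant allele loosens Cdc14's nucleolar anchoring, partly doing Dbf2's essential job for it. Once I have sequenced that, I will integrate 3×miniAID-kanMX, select on YPD with G418 at 25°C, and check that the dbf2-2 mutations remain. At 30°C, my clones should grow on YPD and on 2% raffinose with 1% galactose, and stop only when the latter also contains 0.1–0.25 mM auxin.

That decision reaches into the site list. Deregulated Cdc14 can change phosphorylation by itself, so every control must carry CDC14-TAB6-1, or I could credit Dbf2 with the phosphatase's effects. I must also match temperature, sugar, auxin and cell-cycle stage. Depleted cells may rebud, so I will follow budding, DNA content and lysis, and let a western time course set my harvest.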